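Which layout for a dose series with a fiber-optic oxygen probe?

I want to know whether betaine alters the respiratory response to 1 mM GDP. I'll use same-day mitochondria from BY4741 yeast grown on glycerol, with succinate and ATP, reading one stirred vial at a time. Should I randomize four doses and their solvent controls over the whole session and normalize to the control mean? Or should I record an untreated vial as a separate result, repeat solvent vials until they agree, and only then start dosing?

Best answer: A curve normalized to the whole-session control mean could show inhibition at every dose even if betaine does nothing. In these mitochondria, GDP roughly doubles respiration in a preparation's first trace, although the size varies widely. By the second trace, typically 15–30 minutes later, it adds only about a quarter, and that smaller response can last for hours.

Suppose a control goes first. Three controls rising by 100%, 25% and 25% would average 50%, so an inactive dose rising by 25% would appear to halve the response. If a dose goes first, it looks like an activator. Shuffling within one preparation only changes which condition gets the large value.

Here is how to run your second option:

1. Record an untreated GDP response with the vial and probe clean and free of inhibitors. Report it on its own.
2. Note the time since isolation for this and every later vial.
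3. Run GDP with solvent about every 20 minutes until two consecutive responses agree. If they are still falling, hold off on the betaine.
4. Work through the doses with solvent vials between them. You can randomize dose order here.
5. End with a solvent vial to confirm that the response stayed level. If it did, average the stable controls as technical replicates and normalize to them.

Don't assume that leaving the stock on ice can replace step 1. The cause of the drop is unsettled, and later vials involve both older mitochondria and used equipment. If you want to test that shortcut, keep another preparation on ice for an hour and then run two traces. Two equally small responses point to stock age, whereas a drop between them points to run order or the apparatus.

For this dose series, budget at least three vials before the first dose and use the second layout.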